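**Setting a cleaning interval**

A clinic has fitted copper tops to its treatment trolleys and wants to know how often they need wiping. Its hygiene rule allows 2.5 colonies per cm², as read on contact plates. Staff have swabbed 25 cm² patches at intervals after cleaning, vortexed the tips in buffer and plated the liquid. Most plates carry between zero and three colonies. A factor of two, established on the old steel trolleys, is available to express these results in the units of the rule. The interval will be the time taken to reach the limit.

The interval cannot be calculated with the steel factor. Swabs and contact plates nearly agree on stainless steel, but on copper, contact plating can yield 100–1,000 times more colonies. The probable explanation is that copper injures cells, which recover if pressed straight onto gel but die when rubbed and vortexed. Two swab colonies, doubled, give 0.16 per cm², an easy pass. With a hundredfold gap, the same patch would read 8 per cm² and fail.

Because the rule is written for contact plates, those counts must set the interval. Proceed as follows.

1. At each time after cleaning, take contact plates and swabs from separate, equal patches of copper and of similarly used steel. Replicate the patches, and use the same medium and incubation throughout.
2. Plate all the swab liquid. Record blanks as below detection, and treat any gap that depends on them as a lower bound.
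3. For each metal, calculate G = mean log10(contact count) − mean log10(swab count). The steel value represents ordinary collection differences, and G(copper) − G(steel) estimates the part due to copper.
4. Investigate collection technique if G is large on steel. To check for a medium effect, divide one swab's liquid between film and agar.
5. Plot the copper contact counts per cm² against time, without mixing in swab counts, and schedule wiping before they reach the limit.
6. If older swab counts must be used, multiply them by 10^G measured on this copper product under similar conditions. Blanks cannot be converted into point estimates.
7. If efficacy is also wanted, report mean log10(steel count) − mean log10(copper count) separately for each method.

The hundredfold figure is a warning rather than a conversion factor. It rests on limited laboratory work with wet inocula, and recovery from injury is inferred. Spores, copper-tolerant organisms and freshly deposited cells may narrow the gap, which is why the clinic must measure its own.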